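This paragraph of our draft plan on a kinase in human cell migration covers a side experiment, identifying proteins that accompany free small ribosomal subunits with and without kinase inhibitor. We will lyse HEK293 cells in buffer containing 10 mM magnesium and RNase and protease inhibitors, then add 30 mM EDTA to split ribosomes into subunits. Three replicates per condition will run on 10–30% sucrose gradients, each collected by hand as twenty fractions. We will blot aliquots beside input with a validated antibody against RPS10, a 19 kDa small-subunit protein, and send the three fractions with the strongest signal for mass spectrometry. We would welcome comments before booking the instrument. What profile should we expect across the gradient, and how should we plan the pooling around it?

The expected profile depends on what remains intact after chelation. With 30 mM EDTA against 10 mM magnesium, free magnesium falls to micromolar levels or below. Polysomes and 80S ribosomes will disappear, and the subunits will loosen and sediment more slowly than native 40S and 60S particles. The simple expectation is one RPS10 peak in the upper half of the gradient.

That expectation assumes RPS10 stays bound. It is known to sit on the beak of the small subunit, and unfolding the RNA could release it, although this is a risk and not a certainty. A free 19 kDa protein sediments at about 2S, so if a roughly 30S particle reaches fraction eight, released protein stays in fractions one to three. The three strongest fractions could then be ordinary cytosol. Antibody validation and an input lane would not prevent that mistake. Degradation is a lesser concern given the inhibitors, and hand collection should shift a peak by only about one fraction.

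Even with RPS10 retained, the peak would be the wrong population. In growing cells, perhaps a tenth to a fifth of small subunits are free. Splitting the rest would swamp them roughly four to nine times over, while probably stripping magnesium-dependent partners. An inhibitor that doubled the free pool could leave the total peak unchanged. A better marker alone therefore would not rescue the design.

Omitting EDTA preserves the wanted particles, but the strongest RPS10 signal should then lie in the 80S and polysome fractions, with only a modest peak at 40S. Selection by blot intensity is unsafe in either version.

The recommended plan, held with high confidence, is to omit EDTA and keep magnesium in both lysate and gradients. In one pilot gradient, locate the free 40S peak by RNA content, looking for 18S rRNA with little 28S, and use RPS10 only as confirmation. Pool the two or three fractions covering that peak in each replicate, however bright the heavier fractions are, and book the instrument once the pilot shows clean separation.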